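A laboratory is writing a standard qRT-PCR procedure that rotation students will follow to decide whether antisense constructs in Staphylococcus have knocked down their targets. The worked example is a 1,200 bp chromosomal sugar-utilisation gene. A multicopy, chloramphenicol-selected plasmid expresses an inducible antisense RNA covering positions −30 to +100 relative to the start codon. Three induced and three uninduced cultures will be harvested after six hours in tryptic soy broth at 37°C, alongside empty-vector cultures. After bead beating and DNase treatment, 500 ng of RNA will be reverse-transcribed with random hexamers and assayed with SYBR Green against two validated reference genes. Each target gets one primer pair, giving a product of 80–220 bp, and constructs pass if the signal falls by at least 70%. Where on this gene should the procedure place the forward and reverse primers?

An amplicon inside the targeted region would seem the most direct test, but random hexamers copy the antisense RNA as well as the message, and PCR cannot tell which strand its template came from. With both primers between −30 and +100, the induced antisense transcript, along with any plasmid surviving DNase treatment, would add signal and could make a working construct fail.

The usual remedy is to move both primers well downstream. That removes the antisense signal but assumes that the whole message disappears once its 5′ end is attacked. Pairing can promote RNase III cleavage within the duplex, and although staphylococcal nucleases often clear the remainder quickly, nothing stated establishes that for this gene or for later targets. A lingering downstream fragment would be counted as intact message. This is only a risk, seen in some laboratories and not in others, but it matters with a fixed 70% threshold and no second primer pair to reveal it.

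A product crossing the edge of the targeted region addresses both problems. With the forward primer early in the duplex and the reverse primer beyond +100, cleavage anywhere between them destroys the template. The antisense cDNA and the plasmid lack the reverse primer site, so neither can amplify exponentially. Nor will antisense cDNA soak up the forward primer, since the two have the same sense. Antisense RNA could still hinder reverse transcription by pairing with the message and so exaggerate knockdown, but denaturation reduces that risk cheaply.

Confidence is high that this arrangement excludes antisense signal, and moderate that it will outperform a downstream pair on any given gene. The RNA should be heated with the hexamers and chilled before reverse transcription. The procedure should place the forward primer at about +1 to +20, inside the targeted region, and the reverse primer at about +161 to +180, outside all sequence carried by the plasmid, giving a product of about 180 bp.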